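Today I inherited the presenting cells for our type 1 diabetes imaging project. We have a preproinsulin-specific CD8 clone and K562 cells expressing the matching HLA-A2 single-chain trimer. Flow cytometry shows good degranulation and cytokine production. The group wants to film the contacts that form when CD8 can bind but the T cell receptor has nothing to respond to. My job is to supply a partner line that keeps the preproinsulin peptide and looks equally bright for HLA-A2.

What would spoil these films? Residual signalling would, and so would a difference in ligand density. The familiar K66A mutation risks both. Its reputation comes from other peptides and receptors, and our clone may still respond to whatever recognition remains. It can also depress surface expression, possibly by loosening peptide binding, and I cannot count on the linker to prevent that.

D227K/T228A is out as well. It removes the CD8 binding we want to watch, and its apparent silence can vanish if other HLA-A2 on the cell engages CD8.

I will therefore begin with V152E, which can switch off recognition by unrelated TCRs without sacrificing expression or CD8 function. Support for it is limited to a couple of specificities in CHO cells, so both our clone and our K562 host need checking.

1. I will locate valine 152 by mature heavy-chain numbering and replace it with glutamate in the preproinsulin trimer. If funds allow, other helix substitutions will go into that same trimer as backups.
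2. I will expose the clone to transient transfectants for roughly three hours, with wild-type and untransfected targets alongside. CD107a, IFN-γ and TNF must each be indistinguishable from the untransfected wells. A large reduction is not enough.
3. I will sort high-expressing stable clones, match their HLA-A2 to wild type, and demand the same silence. Any TCR-like antibody stain gets an irrelevant-peptide trimer control, since dense HLA can produce cross-reactivity.
4. I will make a nonstimulatory V152E trimer and coexpress it with a trace of wild-type agonist. Enhancement over agonist alone will support intact CD8 function.

That enhancement is also why the line we film must contain no agonist. I will call it nonactivating, because I will not have measured TCR binding, and a change beside the groove could shift the peptide's conformation.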